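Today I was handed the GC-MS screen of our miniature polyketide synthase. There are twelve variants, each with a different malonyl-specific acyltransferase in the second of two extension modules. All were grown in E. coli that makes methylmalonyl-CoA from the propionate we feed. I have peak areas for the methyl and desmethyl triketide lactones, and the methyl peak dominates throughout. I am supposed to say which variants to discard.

I can't discard any yet. These ratios reflect supply as well as selectivity, and we boosted methylmalonyl-CoA while native malonyl-CoA stayed scarce. Even a good swap could make mostly methyl lactone. I need a host carrying matC to import malonate and matB to activate it. I'll keep 20 mM propionate and run both hosts with and without 20 mM sodium malonate. Ratios could move a hundredfold or more, though I can't assume that for every domain. I'll check that desmethyl titre itself rises, then rank the supplemented cultures. Until then, all twelve are undetermined.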